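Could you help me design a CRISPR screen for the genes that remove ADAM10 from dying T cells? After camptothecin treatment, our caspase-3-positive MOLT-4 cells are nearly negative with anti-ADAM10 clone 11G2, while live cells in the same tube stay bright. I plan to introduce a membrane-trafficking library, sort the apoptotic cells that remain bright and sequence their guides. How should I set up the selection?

First establish that ADAM10 is removed at all. This clone can barely stain apoptotic T cells in which ADAM10-dependent shedding is rising. Exposed phosphatidylserine probably moves its epitope too close to the membrane, so your screen could select mutants in lipid exposure. That explanation is still an inference, so test your own line.

1. Sort intact cells by annexin V binding, and confirm caspase status in aliquots.
2. Label equal numbers on ice with membrane-impermeant biotin. Quench, lyse, pull down with streptavidin and run a denaturing blot for mature ADAM10. Include an unbiotinylated sample and probe for a cytosolic protein.
3. Find another extracellular antibody or tag that agrees with the blot and gives no signal on ADAM10 knockouts.
4. Run it beside 11G2 on dye-excluding cells, dividing background-subtracted apoptotic signal by background-subtracted live signal for each.

If only 11G2 drops, masking is likely and you may have no removal to screen for. If both drop similarly, check internalization by imaging prelabeled ADAM10 before committing to a trafficking library, and sort with the validated reagent.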